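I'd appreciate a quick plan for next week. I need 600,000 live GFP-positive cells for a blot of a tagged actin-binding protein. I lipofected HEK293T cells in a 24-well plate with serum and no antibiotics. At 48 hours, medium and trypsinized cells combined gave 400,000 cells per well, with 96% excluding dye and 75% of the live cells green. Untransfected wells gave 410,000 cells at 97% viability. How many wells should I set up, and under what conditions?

Keep your present conditions and transfect three wells.

In sensitive lines, lipofection can cause heavy apoptosis that goes unnoticed when only attached cells are examined. That is when it is worth adding a caspase inhibitor such as Q-VD-OPh before the complexes and leaving it in. Your counts included the medium, however, and both cell number and viability essentially match the untransfected wells. There is no appreciable death to prevent.

Each well supplies 400,000 × 0.96 × 0.75, or 288,000, live green cells. Two wells would fall just short of your target, whereas three should provide about 860,000.

Seed at the same density, use the same plasmid preparation and amounts of DNA and lipid, and stay with your serum-containing, antibiotic-free medium. Include an untransfected well as the negative control for the blot. At 48 hours, harvest and pool the three transfected wells, check the count and fluorescence on a small aliquot, then wash and lyse the rest. Load equal amounts of protein from the sample and the control.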